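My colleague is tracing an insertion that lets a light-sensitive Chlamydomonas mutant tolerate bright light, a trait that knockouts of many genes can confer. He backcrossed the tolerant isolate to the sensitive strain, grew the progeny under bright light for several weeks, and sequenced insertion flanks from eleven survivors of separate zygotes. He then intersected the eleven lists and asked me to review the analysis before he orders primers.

Weeks under bright light select for fresh suppressors as well as the inherited one. A survivor can therefore lack the causal insertion, and one such survivor erases it from the intersection. At an assumed 5% exception rate, that happens about four times in ten. He should keep insertions seen in at least nine of the eleven, even if perfect matches exist, and genotype more progeny to learn the actual rate. He should then cross PCR-confirmed noncarriers to a carrier. Light-sensitive recombinants reveal a second suppressor locus, leaving the candidate in contention.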